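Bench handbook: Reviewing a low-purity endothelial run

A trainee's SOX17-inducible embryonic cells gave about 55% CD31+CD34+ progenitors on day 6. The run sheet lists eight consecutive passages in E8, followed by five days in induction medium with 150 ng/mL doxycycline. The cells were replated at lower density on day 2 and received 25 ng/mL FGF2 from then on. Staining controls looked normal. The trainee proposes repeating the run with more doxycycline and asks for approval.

The purity of SOX17/FGF2 conversion depends partly on what the stem cells grew in beforehand. Cultures taken directly from an albumin-containing medium such as mTeSR1 can stall near this level, and then several passages in E8 are the first remedy to try. These cells have already had eight, so missing adaptation is not the explanation. Approve the ordinary dose correction.

1. Continue with the present stock and maintenance routine. A further adaptation period would only delay the repeat.
2. Raise doxycycline to at least 500 ng/mL for the same five days. The recorded 150 ng/mL is below the working dose, and weak induction reduces conversion.
3. Keep the day 2 replating and 25 ng/mL FGF2. Both are already appropriate, and holding them steady makes the outcome interpretable.
4. Include a well at the old dose, plus wells lacking doxycycline or FGF2. These show whether the increase helped and whether conversion needs both inputs.
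5. Read CD31/CD34 co-staining and VE-cadherin between days 5 and 8, so that the harvest follows the actual peak.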